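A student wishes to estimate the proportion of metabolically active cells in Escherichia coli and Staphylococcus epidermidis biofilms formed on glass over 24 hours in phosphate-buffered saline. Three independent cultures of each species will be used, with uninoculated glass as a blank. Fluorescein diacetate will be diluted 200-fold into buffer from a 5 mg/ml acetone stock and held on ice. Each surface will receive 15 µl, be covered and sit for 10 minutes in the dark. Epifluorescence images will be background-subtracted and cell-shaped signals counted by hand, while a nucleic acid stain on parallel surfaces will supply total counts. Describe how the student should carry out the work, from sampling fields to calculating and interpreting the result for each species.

I start with what makes a cell glow: esterases cleave fluorescein diacetate, and an intact membrane retains the product. The working solution is 25 µg/ml with 0.5% acetone, which is mild for ten minutes.

Could dead cells glow enough to be counted? Some esterase activity can outlast death, but fluorescein escapes quickly through damaged membranes, and spontaneous hydrolysis mainly produces diffuse haze. To inflate the estimate appreciably, many dead cells would have to remain distinct above the subtracted background, which seems unlikely. A heat-killed surface would conveniently set the threshold. I also wonder about missing living cells, since starved cells can be dim and the E. coli outer membrane slows uptake. That could make the estimate somewhat conservative, so I would be cautious about small differences between species.

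Finally, the total comes from another surface. Attachment would need to differ systematically to bias the ratio, which is unlikely with the same culture and identical rinsing.

I would therefore proceed as planned, using fresh stain, letting it reach room temperature on the surface, and staggering samples so each is imaged promptly after ten minutes. I would choose about ten positions per surface in advance, avoid edges, focus in transmitted light and keep exposure fixed. After subtracting background and checking the blank, I would count cell-shaped signals, resolving staphylococcal clusters into individual cocci and aiming for several hundred cells. The parallel surfaces need a membrane-permeant nucleic acid stain and the same counting rules.

For each culture, I would divide mean fluorescein-positive cells per unit area by mean total cells per unit area and multiply by 100, then report the mean and standard deviation of the three cultures for each species. The result is a reasonable estimate of the percentage of attached cells that are metabolically active, meaning esterase-positive with intact membranes, though not necessarily able to divide.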